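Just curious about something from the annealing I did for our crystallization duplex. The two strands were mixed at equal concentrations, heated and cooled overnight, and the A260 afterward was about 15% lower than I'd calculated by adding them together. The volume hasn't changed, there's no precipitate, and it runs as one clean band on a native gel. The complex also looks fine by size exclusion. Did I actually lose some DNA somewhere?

Almost certainly not. You're seeing hypochromicity: bases absorb less at 260 nm when stacked in a duplex, so the reading falls below the sum of the single strands. A 15% drop is typical, and your gel and size exclusion results both support successful annealing.

For crystallization, calculate the concentration from the amounts you mixed and the final volume, or use a duplex extinction coefficient that includes hypochromicity. Using the summed strand coefficients with your new reading would underestimate it by about 15%, which matters if you're setting a protein to DNA ratio.

If you'd like confirmation, heat a diluted aliquot above its melting temperature in a capped cuvette and read it hot. The absorbance should recover to roughly the expected sum or slightly above. Otherwise, go ahead and set up your trays.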